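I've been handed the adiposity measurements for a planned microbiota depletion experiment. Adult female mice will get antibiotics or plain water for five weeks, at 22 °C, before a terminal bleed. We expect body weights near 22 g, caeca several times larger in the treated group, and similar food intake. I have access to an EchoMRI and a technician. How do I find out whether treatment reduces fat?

Scanning would be quickest, but I'd be extracting a minor component from a signal produced by the whole mouse. In that position, even a little misassigned material makes a large overestimate. Seaweed chemists run into this when they weigh a calcium precipitate as alginate and unknowingly include the other polysaccharides that settled with it.

What could be riding along here? The additional caecal contents could. In germ-free mice, they inflate EchoMRI fat readings, sometimes barely and sometimes badly. I don't know that antibiotic-enlarged caeca do so, but if they do, I might report no effect when treated mice have lost fat.

A caecum-free body weight wouldn't alter that reading, and scanning again after removal is no answer, because conventional mice then read fatter. I'll make depot weights primary. I'll take out and weigh the caeca myself, so that the technician can dissect interscapular brown, inguinal and visceral fat blind, to set boundaries. Plotting live scans against summed depots should reveal whether treated mice read high or scatter more. The treatment comparison will use each depot in grams, adjusted for body mass minus the full caecum.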